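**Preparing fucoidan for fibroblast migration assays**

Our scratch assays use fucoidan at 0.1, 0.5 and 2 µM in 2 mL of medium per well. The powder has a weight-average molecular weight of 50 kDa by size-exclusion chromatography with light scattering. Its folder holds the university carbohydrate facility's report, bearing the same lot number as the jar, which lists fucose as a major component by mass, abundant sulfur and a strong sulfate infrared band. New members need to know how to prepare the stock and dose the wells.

Prepare this stock by the ordinary conversion from molecular weight. That conversion misleads when a powder's identity rests only on its label and apparent size, because a product without fucoidan can still give a believable molecular weight. Here an independent facility has established fucose and sulfate in this very lot, so no repeat testing is needed.

1. Copy the lot number and report reference into your notebook. This ties your results to the material that was characterized.

2. Let the closed jar reach room temperature before opening it. Condensation would add water to the powder and make your weighing less accurate.

3. Calculate the stock concentration as mg/mL = µM × kDa ÷ 1,000. At 50 kDa, a 100 µM stock requires 5 mg/mL, which is concentrated enough to keep additions to the wells small.

4. Weigh 25 mg, dissolve it in phosphate-buffered saline and bring the volume to 5 mL. Mix until no particles remain, since undissolved material would be lost during filtration.

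5. Pass the solution through a sterile, low-binding 0.22 µm filter and freeze it in single-use portions. This protects the cultures from contamination and avoids repeated handling of one tube.

6. Use 2, 10 or 40 µL of stock in a final volume of 2 mL to obtain 0.1, 0.5 or 2 µM. Make each addition up to 40 µL with saline, and give control wells 40 µL of saline, so that every well receives the same amount of vehicle.

7. Report the doses as 5, 25 and 100 µg/mL alongside the nominal molarities. The chains vary in length, so molarity based on a weight average is approximate.

8. Compare scratch closure with the vehicle controls as usual. Known composition does not guarantee activity, which is what the assay will test.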